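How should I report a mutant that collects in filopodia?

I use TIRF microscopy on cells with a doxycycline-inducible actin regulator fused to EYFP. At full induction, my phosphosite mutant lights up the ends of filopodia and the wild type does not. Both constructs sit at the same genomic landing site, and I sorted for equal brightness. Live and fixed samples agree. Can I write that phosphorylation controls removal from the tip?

Not yet, because every observation you list involves EYFP, which can associate with itself. Sorting equalizes fluorescence per cell, but the concentration inside a tiny filopodial tip can still differ. A tag can therefore be harmless on your wild type and create a deposit of your mutant.

The decisive experiment is to remake the pair with a monomer from another lineage, such as mCherry. Venus would be a poor choice, being a close relative of EYFP. Keep your promoter, linker and tagged terminus, check that the red wild type works, and induce all four to similar protein levels.

Choose filopodia lying flat, since TIRF brightness depends on height. From mean intensities, compute (tip − background)/(shaft − background), where one means no enrichment. Look for a mutant effect larger than clonal variation with each tag.

If you get it, go on to test removal. Otherwise, leave the accumulation out of your model and stain an HA-tagged pair to learn which color was faithful. Evidence for this artifact is sparse, so I cannot give you odds.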